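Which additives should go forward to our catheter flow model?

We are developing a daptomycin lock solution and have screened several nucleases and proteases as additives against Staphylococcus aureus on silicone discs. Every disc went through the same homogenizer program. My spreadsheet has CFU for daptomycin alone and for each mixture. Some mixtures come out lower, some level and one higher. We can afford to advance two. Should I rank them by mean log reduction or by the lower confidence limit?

Neither ranking is safe yet, because either could discard your best additive. Staphylococcal clusters can survive a homogenizer, and each scores as one colony. An enzyme that loosens them earns more colonies per survivor, so your spreadsheet penalizes good dispersers. Confidence limits cannot correct that.

Before shortlisting, rerun with a vehicle arm and each enzyme by itself, including the cells shed into the lock fluid and washes. For each candidate, use mean log10 CFU to calculate (mixture − daptomycin) − (enzyme − vehicle), with an interval. Negative scores favor the additive, but only if its declumping effect is about the same when daptomycin is present.

That assumption is unproven, so inspect the homogenates microscopically. Where cluster sizes differ, remove the drug, divide the samples from all arms, and sonicate one portion gently until the yield levels off. Verify that this spares a dispersed control culture and leaves similar particles everywhere.

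Choose your two from the total counts at matched dispersion. The mixture that came out higher may really be useless, but your present data cannot tell you.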